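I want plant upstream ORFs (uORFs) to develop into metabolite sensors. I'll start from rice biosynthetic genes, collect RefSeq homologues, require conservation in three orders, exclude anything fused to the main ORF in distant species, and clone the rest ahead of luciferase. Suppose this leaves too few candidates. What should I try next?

Look at what gets excluded without ever being tested. An absolute limit modelled on ordinary cases removes unusual real ones, and the output never shows the loss. Peptide searches allowing only two uncut sites miss much of a rapid protein digest because the right sequences are never scored.

Your unscored sequences are regulators with fused splice variants, so rice would look poorer in sensor parts than it is.

A real regulatory uORF can be fused in roughly a quarter of homologous transcripts, even across distant plants. That pattern doesn't demonstrate misannotation. Revisit rejects with at least ten transcripts and restore those under 0.3 fused, verifying that this cutoff keeps known regulators. Those just under remain undecided, so test native against frameshifted versions, with and without the likely metabolite.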